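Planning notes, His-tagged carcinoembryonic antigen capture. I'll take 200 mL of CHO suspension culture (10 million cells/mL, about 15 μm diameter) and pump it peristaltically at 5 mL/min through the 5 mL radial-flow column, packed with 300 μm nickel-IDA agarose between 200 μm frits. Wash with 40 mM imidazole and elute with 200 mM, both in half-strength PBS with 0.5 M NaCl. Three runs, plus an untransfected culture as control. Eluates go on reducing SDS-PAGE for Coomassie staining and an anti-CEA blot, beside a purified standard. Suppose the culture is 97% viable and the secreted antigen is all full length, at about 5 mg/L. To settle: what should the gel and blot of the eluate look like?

Large beads let cells pass between them while the secreted His-tagged protein binds the nickel. The narrowest gaps between 300 μm spheres are roughly 45 μm, three cell diameters, and the frit openings are wider still. Radial flow also spreads the feed over a broad, shallow bed.

Could the passage break enough cells to foul or degrade the product? At 5 mL/min, liquid should move through the bed at roughly a millimetre per second or less, giving shear stresses below about a pascal, well short of what ruptures CHO cells. One slow pass through the pump should do little damage either. Loading takes only 40 minutes, and the salt and imidazole wash will remove most material from the 3% of cells already dead. Lysis should not change the result.

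The load contains about 1 mg of antigen, well within column capacity. Good recovery in 10–15 mL would give roughly 1–2 μg per 20 μL lane, enough to see with Coomassie.

Expect one dominant, broad band at roughly 180–200 kDa, near the standard. Heavy glycosylation explains both its width and its position far above the polypeptide mass, and CHO glycans may shift it slightly. A few faint host bands may also appear in the untransfected eluate. The blot should show the same broad band in all three runs, with no appreciable ladder of fragments and no signal in the untransfected lane.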